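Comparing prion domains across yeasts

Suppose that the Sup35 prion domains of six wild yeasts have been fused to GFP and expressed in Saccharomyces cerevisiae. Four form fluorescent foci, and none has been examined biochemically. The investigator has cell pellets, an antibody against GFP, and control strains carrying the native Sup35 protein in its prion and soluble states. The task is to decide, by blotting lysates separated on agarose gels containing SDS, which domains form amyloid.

Familiar yeast prions form smears in cool SDS and become monomers on boiling. Demanding this pattern of a new domain can exclude the toughest amyloids, which may partly withstand boiling or enter the gel only afterward.

Clear each lysate at 1,600 g for 10 minutes. Add Tris-acetate-EDTA buffer with glycerol to give 1% SDS and 50 mM DTT, then divide the sample. Boil half for 7 minutes while the rest stands at room temperature. Run the halves side by side on 1.8% agarose with 0.1% SDS, and blot with the wells included.

**A polymer smear in either lane is evidence of amyloid.** This holds even when the unheated lane is empty, provided the native prion control collapsed on boiling. Monomer alone in both lanes means none was detected under these conditions. If nothing migrates in either, check expression, clearing losses and transfer.

Evidence for the resistant patterns comes from one ortholog, so their frequency is unknown. Support positives by looking in cells for thioflavin T staining together with resistance to 1,6-hexanediol.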